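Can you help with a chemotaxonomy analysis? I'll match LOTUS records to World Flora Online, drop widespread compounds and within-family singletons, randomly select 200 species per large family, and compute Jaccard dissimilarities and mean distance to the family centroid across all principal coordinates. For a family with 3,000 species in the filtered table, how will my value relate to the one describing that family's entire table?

Your value should be very close to the one for all 3,000 species, probably within about 0.01, with a negligible tendency to fall below it.

Keeping only one species in fifteen might seem too thin, but the precision of a mean depends mainly on the number sampled. The standard error is approximately the standard deviation of the species' distances to the centroid divided by √200, or about 14. If that standard deviation is roughly 0.05 to 0.1, the error is about 0.003 to 0.007. That would affect a comparison only between families with nearly identical values.

The slight downward bias arises because the centroid is fitted to the same species whose distances you measure. Mean squared distance shrinks by a factor of about 199/200, which is roughly a quarter of a percent on the distance scale. This would be appreciable with five or ten species, but at 200 it can be ignored.

The distances themselves also stay fixed. You filter before sampling, and the Jaccard dissimilarity between two species depends only on their own compound lists. Unlike total compound richness, mean dispersion does not keep growing as species are added. Using all principal coordinates, with any negative eigenvalues handled in the standard way, preserves those dissimilarities.

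You can therefore use the 200-species value as an estimate of the dispersion in the family's whole filtered table.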